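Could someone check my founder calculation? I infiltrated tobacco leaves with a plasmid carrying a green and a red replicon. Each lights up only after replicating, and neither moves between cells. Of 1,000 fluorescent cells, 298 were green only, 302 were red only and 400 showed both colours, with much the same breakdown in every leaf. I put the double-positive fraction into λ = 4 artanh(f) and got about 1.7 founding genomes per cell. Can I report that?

With independent Poisson founders, the two single-colour classes are equally common only when both colours found equally often. Your formula runs low when one colour supplies most founders, which can happen even on a shared plasmid. But you have 298 green-only and 302 red-only cells, and the balance holds across leaves, so equal shares fit your data. Go ahead with λ = 4 artanh(0.40), or about 1.7. Report it as a Poisson mean, with an interval from bootstrapping whole leaves.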